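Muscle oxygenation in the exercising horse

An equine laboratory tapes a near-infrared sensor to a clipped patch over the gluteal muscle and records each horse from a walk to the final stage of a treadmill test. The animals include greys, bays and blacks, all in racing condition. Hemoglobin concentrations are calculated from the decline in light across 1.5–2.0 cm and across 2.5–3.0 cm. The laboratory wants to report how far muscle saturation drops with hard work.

Skin colour is the visible difference between these horses, but the tissue beneath the skin matters more. Provided enough light returns, a thin pigmented layer shifts the intercept of log amplitude against distance and leaves the slope almost untouched. Fat occupies part of the volume that both detector pairs sample. Because its saturation changes less than that of working muscle, a few millimetres can shrink both recorded drops alike. Matching results at the two spacings therefore cannot validate the measurement.

Begin by measuring adipose thickness under the sensor in every horse, however fit it looks. Ultrasound is suitable.

Next, for each pair, add the oxygenated and deoxygenated concentrations, which include myoglobin, to obtain HbT = HbO + HbR. Saturation is 100 × HbO/HbT. Subtract the final-stage saturation from the walking value to obtain the fall. Standing makes a poorer baseline, since starting to move can alter both blood flow and tissue geometry.

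Then calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle holds more hemoglobin than fat, so a positive result suggests layered tissue even where saturations match.

The most important step is to plot each horse's fall against its thickness and fit fall = a + b × thickness separately for each pair. Report b with its confidence interval. A negative slope supports dilution, although sex and fitness must be examined as other explanations. A flat slope settles nothing if the horses are few or similar in fatness.

Where falls shrink with thickness, call them probably attenuated and account for thickness when comparing animals. Where thickness was not recorded, state that fat's contribution is unknown. Agreement shows only that the choice between these spacings mattered little.

The evidence for this approach is limited and comes from the human thigh. Horses need their own check, and without a muscle-only reference the regression supplies no correction factor.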